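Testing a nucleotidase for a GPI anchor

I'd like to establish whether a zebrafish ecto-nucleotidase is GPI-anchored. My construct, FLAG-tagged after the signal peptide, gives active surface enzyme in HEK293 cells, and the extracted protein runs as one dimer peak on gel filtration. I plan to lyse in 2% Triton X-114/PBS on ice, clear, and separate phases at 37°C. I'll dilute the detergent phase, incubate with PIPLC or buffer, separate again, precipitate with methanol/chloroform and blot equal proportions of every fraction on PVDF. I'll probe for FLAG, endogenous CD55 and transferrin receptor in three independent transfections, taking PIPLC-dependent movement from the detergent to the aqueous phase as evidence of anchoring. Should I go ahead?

Phase separation reports whether a protein, or something bound to it, is hydrophobic enough to stay with the detergent. PIPLC removes the lipid portion of a susceptible GPI anchor, so an anchored enzyme should move into the aqueous phase. Without an anchor, a transmembrane protein should stay put, while a soluble one should be aqueous before we add any enzyme.

Could something else produce the shift? Proteolysis could release a FLAG-bearing ectodomain, but lysate proteases would also act in the buffer incubation. A protease contaminating the PIPLC might show up as smaller products or release of transferrin receptor fragments. The nucleotidase could also be riding on a GPI-anchored partner. However, a single dimer-sized peak argues against a larger complex, and an endogenous partner is unlikely to carry most of an overexpressed protein.

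Could we miss a real anchor? A dimer may remain in the detergent until both anchors are cut, so incomplete digestion would weaken the shift without creating a false one. CD55 shows whether PIPLC worked under these conditions, although an acylated inositol could still make the target resistant. Some anchored protein may be lost in the cold clearing spin, but that mainly costs yield. Precipitation or membrane binding might also differ after lipid removal, and blotting equal proportions of every fraction lets us distinguish transfer from simple disappearance. Finally, FLAG sits at the amino terminus, so it survives the carboxy-terminal processing that attaches the anchor.

I would go ahead as planned. If FLAG and CD55 shift only with PIPLC while transferrin receptor keeps its distribution, we can be fairly confident that the zebrafish enzyme is GPI-anchored when expressed in HEK293 cells. The risk of a false positive looks small, whereas a failure to shift would not rule out an anchor.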